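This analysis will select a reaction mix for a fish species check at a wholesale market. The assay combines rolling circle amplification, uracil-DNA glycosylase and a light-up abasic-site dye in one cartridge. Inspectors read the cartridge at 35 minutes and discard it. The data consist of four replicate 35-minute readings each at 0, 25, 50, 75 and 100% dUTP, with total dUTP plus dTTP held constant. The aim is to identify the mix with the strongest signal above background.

A hasty choice from short readings would give the wrong mix if the finished assay ran for several hours. In long incubations, high dUTP fractions can lose their lead after roughly 100 minutes, and fractions below about 2% can finish brighter. These cartridges, however, are read at 35 minutes and thrown away. The data already match the time of use, so a later crossing cannot affect the decision, and the ordinary comparison is valid.

We will subtract the mean of the dUTP-free cartridges from the mean at each other fraction and report each difference with its 95% confidence interval. Individual readings will be plotted to show their spread. The fraction with the largest corrected signal will be selected, and we expect it to be a high one. If the leading mixes cannot be distinguished, reagent cost will decide.

The selected mix will be confirmed with fresh cartridges, including controls without fish DNA. No overnight time course or additional series around 1% is needed.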